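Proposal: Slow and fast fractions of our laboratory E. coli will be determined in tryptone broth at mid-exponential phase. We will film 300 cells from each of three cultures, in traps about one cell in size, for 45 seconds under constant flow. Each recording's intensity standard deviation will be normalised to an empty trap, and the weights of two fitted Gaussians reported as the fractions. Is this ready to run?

Review: The plan treats two peaks as two kinds of individual. Yet a single kind that dwells alternately in two states can also produce two peaks, provided that each observation catches mainly one state. The pattern will be just as reproducible.

In these traps, motile bacteria alternate between vigorous movement and extended slow periods. A swimmer that spends most of your 45 seconds in one of those periods joins the lower Gaussian. You would overestimate the slow fraction, and three cultures could agree on the wrong figure.

Revise the analysis so that it distinguishes cells that remain slow from cells passing through a slow state. Compute the same ratio in sliding windows of about five seconds. Pool these, weighting cells equally, and if there are two modes, set the threshold where the weighted Gaussians cross. Find the fraction of each cell's windows below it. Try above 0.9 for persistently slow and below 0.1 for persistently fast, varying both because they are untested, and call the others switching. Run dead and nonmotile controls under the same flow, but don't use them to discard cells beforehand. Extend filming to several minutes, check whether the persistently slow fraction levels off, and report all three classes with the duration.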